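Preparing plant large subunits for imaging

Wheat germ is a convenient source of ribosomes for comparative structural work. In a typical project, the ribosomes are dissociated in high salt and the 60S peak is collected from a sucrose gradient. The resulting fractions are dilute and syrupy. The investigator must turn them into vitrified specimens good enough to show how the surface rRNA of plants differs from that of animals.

Although complete sucrose removal improves contrast, it can leave free subunits aggregated or superficially disordered. Maintain about 12% sucrose while concentrating to 2 µM, then dilute tenfold to 1.2% immediately before vitrification. These provisional values derive from human material, so screen around them for plants.

Neither continuous carbon nor a 2 Å core guarantees an undamaged exterior. Before calling absent density a species difference, prepare the sample again with more sucrose and compare reconstructions at 6 Å using equally many particles. Restored density indicates a preparation artefact.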